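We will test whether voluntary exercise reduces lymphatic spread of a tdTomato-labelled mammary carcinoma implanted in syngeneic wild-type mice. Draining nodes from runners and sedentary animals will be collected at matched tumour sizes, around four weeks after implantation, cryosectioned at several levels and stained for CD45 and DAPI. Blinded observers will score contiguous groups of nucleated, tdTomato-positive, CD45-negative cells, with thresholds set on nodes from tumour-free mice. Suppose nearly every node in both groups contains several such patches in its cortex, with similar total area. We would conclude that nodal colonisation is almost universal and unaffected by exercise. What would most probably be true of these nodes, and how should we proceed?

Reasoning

The first thing that strikes me is how uniform this result would be. Metastatic seeding usually varies greatly between animals, and early deposits tend to start in the subcapsular sinus. Several similar cortical patches in nearly every node sounds more like a normal anatomical structure acquiring the label.

Autofluorescence should be largely handled by your tumour-free thresholds. Macrophages that have eaten tumour debris should mostly be removed by the CD45 criterion. Lymphatic endothelium can hold antigen and lacks CD45, but it would trace the sinuses rather than form compact patches.

That leaves follicular dendritic cells, which are nucleated, CD45-negative stromal cells forming contiguous networks within cortical B cell follicles. In wild-type mice tdTomato is a foreign protein, and four weeks is ample time to raise antibodies against it. Protein draining from the tumour could then be captured as immune complexes on these cells, which retain antigen intact for long periods, plausibly still fluorescent. Such networks could meet all your scoring criteria, and tumour-free nodes would not expose the problem because they never receive tdTomato. Matched tumour sizes would supply similar amounts of antigen, which could explain the similar areas.

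So I think most of these patches would probably be follicular dendritic cell networks coated with tumour-derived tdTomato. I cannot be certain without staining, and true metastases may sit alongside them, but an exercise effect could easily be buried under that signal.

Before concluding anything, stain adjacent sections for CD21/CD35 and for a tumour marker such as pan-cytokeratin, verified on your primary tumours. I expect a lacy tdTomato pattern that overlaps CD21/CD35 and lacks keratin. Then rescore both groups blind, counting only cells with tdTomato-filled cytoplasm and the tumour marker, and judge exercise on those counts.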